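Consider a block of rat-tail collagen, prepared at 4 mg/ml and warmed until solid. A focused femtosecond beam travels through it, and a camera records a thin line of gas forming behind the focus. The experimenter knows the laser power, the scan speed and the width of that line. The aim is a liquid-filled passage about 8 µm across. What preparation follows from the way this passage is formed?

Casting and writing in one sitting assumes, wrongly, that set collagen can hold a lumen. An expanding bubble creates the opening, so early width reflects support from gas. When the gas leaves, only the network supports the wall. Fresh collagen then closes, probably because crosslinking is incomplete. The gel must therefore mature before the bubble forms: keep it hydrated for about 24 hours, then write. It also follows that success must be judged after the bubbles clear, by perfusing 0.5 µm beads. Support for this interval is qualitative, so test shorter waits the same way.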